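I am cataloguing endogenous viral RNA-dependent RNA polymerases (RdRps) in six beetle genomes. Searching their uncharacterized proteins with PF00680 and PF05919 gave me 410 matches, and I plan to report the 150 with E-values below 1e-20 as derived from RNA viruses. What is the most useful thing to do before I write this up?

Check whether they fit reverse transcriptases (RTs) better. Both profiles have included RT relatives in their source alignments, so even 1e-20 does not establish viral origin.

Build a tree from each alignment, identify the RdRp and RT groups by their characterized members, and make a separate profile from each group. Rescore all 410 proteins, keeping only those with a higher bit score against RdRp than against RT. Leave near ties unresolved, and treat the winners as candidates for further validation. If your release's alignments prove clean, skip the splitting but still compare against RTs.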